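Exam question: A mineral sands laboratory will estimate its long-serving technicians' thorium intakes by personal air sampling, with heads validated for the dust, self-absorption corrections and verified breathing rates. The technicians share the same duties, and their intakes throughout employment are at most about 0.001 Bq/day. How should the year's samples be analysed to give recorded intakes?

Model answer: Intake is being inferred from air, which in heavily exposed workers calls for a bioassay check. That can imply three- to fourfold higher intakes, probably partly because of sampling errors. The check matters when doses are appreciable and enough thorium accumulates to measure.

Here, 0.001 Bq/day predicts about 0.0002 mBq/day in urine and 0.02 Bq in the lungs. Even quadrupled, both are undetectable, and the dose remains low. Corrected air sampling is therefore the preferred method.

Take the arithmetic mean concentration, multiply by each technician's hours and breathing rate, divide thorium-chain alpha activity by six, and record the result as thorium-232 intake.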